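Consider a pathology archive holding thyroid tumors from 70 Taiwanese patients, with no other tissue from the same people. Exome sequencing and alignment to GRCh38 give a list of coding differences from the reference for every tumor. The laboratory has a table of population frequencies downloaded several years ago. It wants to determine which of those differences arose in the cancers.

Tumor DNA contains both inherited and acquired variants. Under random mating, an inherited autosomal allele of frequency p occurs in a fraction 1 − (1 − p)² of people. At p = 0.5, that is three quarters of patients, which motivates discarding common alleles.

However, a table reports p only if the site was covered, the allele was called, it passed quality control, and it survived any conversion between builds. Failure at any stage can leave a blank, however large p is. A large sample size does not repair this, and the allele then resembles a mutation shared by most tumors.

It follows that blanks must remain distinct from zeros. Because resources have different gaps, it also follows that several are needed. Normalize the calls, take the highest available ancestry-matched frequency across current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and local panels, and discard variants when it exceeds 5%.

A newer release may alone remove tens of percent more, a tentative figure to check by running both releases on identical calls. Taking the maximum also inherits each source's artifacts, so review removals. Survivors need matched normals for confirmation.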